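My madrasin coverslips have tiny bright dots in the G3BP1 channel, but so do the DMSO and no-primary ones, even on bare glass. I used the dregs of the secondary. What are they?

They are almost certainly aggregates of the secondary antibody. These collect at the bottom of the tube and stick to anything, which explains dots on bare glass and without primary. They aren't stress granules or an effect of madrasin.

Use a fresh aliquot, spin it at about 15,000 g for 10 minutes at 4°C, and pipette from the top. Dilute it just before use, usually 1:500 to 1:1,000, and don't let the coverslips dry during staining. Follow with three 5 minute washes in PBS with 0.1% Tween 20. If the dregs are all you have, dilute them first, spin the working solution and leave the bottom behind, although the signal may be weaker.

Before staining more samples, take two blank coverslips through blocking and mounting, one with the new secondary and one with none. If both are clean, you've fixed it. If only the secondary one has dots, pass the diluted antibody through a low protein binding 0.22 µm filter or replace it. If both have dots, make fresh, filtered blocking solution and PBS, then try new mountant and ethanol-washed glass. Dirt often glows in several channels, whereas antibody aggregates show mainly in their own.

Your current coverslips may still give you a rough answer. Extra washing rarely shifts aggregates, but in a confocal stack they tend to sit on the glass or cell surface, while real granules lie within the cytoplasm and are usually larger and softer edged. If you have TIA1 in another channel, count only foci positive for both. Otherwise, set size and intensity limits using the no-primary coverslip and apply them to every condition.

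For numbers you plan to publish, I would repeat the staining on spare or fresh coverslips, because any madrasin foci could be small enough to be filtered out with the dots. Include a positive control of 0.5 mM arsenite for 45 minutes and co-stains for TIA1 and eIF3b, scored separately. Madrasin can induce puncta that contain G3BP1 and TIA1 but, unlike canonical stress granules, lack eIF3b and resist cycloheximide (100 µg/ml, 30 minutes). Call any real foci "stress-like granules" unless those checks show otherwise.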